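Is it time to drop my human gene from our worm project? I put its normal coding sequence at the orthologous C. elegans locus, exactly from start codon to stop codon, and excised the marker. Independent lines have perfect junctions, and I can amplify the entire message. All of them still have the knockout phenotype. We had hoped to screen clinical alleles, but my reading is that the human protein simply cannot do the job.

Don't drop it yet. Your lines rely on the worm gene's promoter and 3′ UTR, a combination that can give mRNA without rescue even for a protein that is capable of substituting from one copy.

First, overexpress your cDNA in the affected tissue from an extrachromosomal array. If the phenotype improves, suspect the knock-in's expression design.

Then remake the locus on the pattern that succeeds for PTEN at daf-18. The endogenous promoter drives GFP::T2A joined in frame to the human sequence, followed by a stop codon and the unc-54 3′ UTR. The selection cassette comes next, and this time you leave it in. Swapping only the UTR is a gamble, because nobody has isolated which change matters. Poor protein output is plausible but unconfirmed, and the experience covers just that gene.

Test the new reference line with wild type and a matched knockout in one session. Start clinical alleles once rescue stands well clear of replicate variation. If your gene needs its own 3′ UTR regulation, mutate conserved residues in the worm gene instead.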